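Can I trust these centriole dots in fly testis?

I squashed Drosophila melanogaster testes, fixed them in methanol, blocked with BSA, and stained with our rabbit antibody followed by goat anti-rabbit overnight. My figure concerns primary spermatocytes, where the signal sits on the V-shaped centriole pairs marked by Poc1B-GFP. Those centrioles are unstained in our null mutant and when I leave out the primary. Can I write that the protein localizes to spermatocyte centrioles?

Calling these dots an antibody artifact would throw away a sound result. There is a known false positive in this organism, but it concerns mature sperm. In those cells, most tested goat and donkey IgG secondaries label the base of the nucleus, at or beside the centriole, with no primary present. Staining that structure calls for VHH nanobody or chicken IgY detection, with background controls on mature sperm themselves.

Your cells are primary spermatocytes, whose centrioles have not shown that binding where it has been checked. You also examined your controls at the very stage you are describing. The blank slide without primary shows that the goat conjugate does not make the dots by itself, and their loss in the null ties them to your protein.

Keep your goat secondary and write the sentence. Show the wild type, the null and the secondary-only sample at identical exposure and contrast, and name the stage in the legend. You would only need to revisit detection if you extended the claim to mature sperm.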